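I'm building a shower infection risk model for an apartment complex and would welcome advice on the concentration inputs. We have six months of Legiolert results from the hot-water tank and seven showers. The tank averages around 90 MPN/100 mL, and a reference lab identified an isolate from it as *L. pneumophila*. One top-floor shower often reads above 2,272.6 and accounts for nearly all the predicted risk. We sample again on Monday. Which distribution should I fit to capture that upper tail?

Find out whether the tail is *L. pneumophila* before fitting it. Other bacteria can brown or cloud the wells, and one established in that shower could saturate trays for months. Your model would turn its growth into predicted infections. The tank isolate tells you nothing about what grew in the shower's trays.

On Monday, take about a liter at all eight points. Set up the trays, and concentrate the remainder for qPCR and plating on buffered charcoal yeast extract (BCYE) agar.

The most important work comes when you read the trays. From each one, draw positive wells at random, including large and small, and test them by species-specific PCR under BSL-2 containment. Repeat this every round before anything is thrown away. If all n wells confirm, 0.05^(1/n) gives the one-sided 95% lower bound on the share that are real. Five wells support only 55% and ten support 74%, so I would test at least ten from that shower.

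Where everything tested confirms, use the MPN and note how many wells you checked. Where anything fails, test the other positives and look up a new MPN from the confirmed large and small counts, or call the tray unquantifiable. Don't put a percentage correction in the model, since MPN is nonlinear and your saturated readings have no upper bound.

Streak the PCR-negative wells on BCYE, retest the colonies, and send any recurring interferent for 16S rRNA gene sequencing. Then compare methods at each point. Full trays, negative plates, and patchy qPCR detections together point toward interference, whereas DNA without growth may come from dead or nonculturable cells.

Fit your distribution to confirmed values, treating confirmed saturated trays as right-censored. Readings from discarded trays remain presumptive and need replacing with new samples. Keep precautions for residents in place meanwhile, because the tank contains the organism and false positives would not prove the shower free of it.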